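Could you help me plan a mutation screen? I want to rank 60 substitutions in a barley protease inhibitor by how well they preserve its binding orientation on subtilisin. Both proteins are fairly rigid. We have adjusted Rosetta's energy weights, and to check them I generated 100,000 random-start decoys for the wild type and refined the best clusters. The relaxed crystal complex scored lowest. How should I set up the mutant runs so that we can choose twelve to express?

First, regenerate the wild-type competitors by low-resolution, rigid-body replica exchange, because your ranking depends on those weights. Even 100,000 short searches can miss a funnel deeper than the native, and polishing their best clusters cannot reveal it.

Run four independent simulations at three temperatures spanning bound to unbound. Discard the hottest level and interchain scores above +10, then refine everything else exactly as you refine the native. Start on the mutants only if replicas repeatedly bind and unbind, the simulations populate the same regions, and the native basin remains clearly lowest.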